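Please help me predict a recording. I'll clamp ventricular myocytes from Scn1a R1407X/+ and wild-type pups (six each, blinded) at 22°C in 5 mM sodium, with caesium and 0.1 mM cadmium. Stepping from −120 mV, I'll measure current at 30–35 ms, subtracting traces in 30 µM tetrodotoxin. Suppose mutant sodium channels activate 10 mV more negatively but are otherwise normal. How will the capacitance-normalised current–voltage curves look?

Tetrodotoxin subtraction isolates current through sodium channels, which depends on their open probability and the driving force. By 30–35 ms, most of the transient current has inactivated. What remains is a small persistent component, together with window current and incompletely decayed current near threshold, where inactivation is slow at 22°C. Plotted against voltage, this forms a shallow inward trough.

With so little current in 5 mM sodium, it is reasonable to wonder whether subtraction errors could obscure the shift. Cardiac channels are half blocked by roughly 1–2 µM tetrodotoxin, so 30 µM blocks about 95%. Missing the remainder scales both curves down slightly without moving them. Leak drift of 0.1 nS would add about 5 pA at −50 mV, enough to scatter individual amplitudes. However, that error is roughly linear with voltage, is visible at subthreshold steps, and should affect both genotypes alike. With ordinary stable seals, it will not move the voltage at which the current switches on.

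Expect the mutant curve to leave baseline about 10 mV more negatively and to reach its inward maximum roughly that much earlier. Its trough should also be somewhat deeper, because the channels open further from the sodium reversal potential. For example, if reversal is near 0 mV, moving the maximum from −40 to −50 mV increases the driving force by about a quarter. Earlier activation with unchanged inactivation also widens the window, adding current on the negative side.

At more positive voltages, where both sets of channels are fully activated, the curves should converge and head towards the same reversal potential. Dividing by capacitance removes differences in cell size and preserves this pattern. You should see a left-shifted, somewhat larger inward trough in the mutants, with the clearest separation on its negative limb, even though channel density is unchanged.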